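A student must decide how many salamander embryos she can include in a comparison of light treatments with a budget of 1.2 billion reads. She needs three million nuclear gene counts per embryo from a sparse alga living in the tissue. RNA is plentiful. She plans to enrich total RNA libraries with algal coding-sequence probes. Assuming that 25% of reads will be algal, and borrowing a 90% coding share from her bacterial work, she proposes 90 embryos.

Select poly(A) RNA before capture, and recalculate the replication.

1. Why is 90 embryos optimistic? Eukaryotic capture from total RNA can retain abundant multimapping rRNA, leaving 20-30% coding, with sparse targets lowest.

2. How many are affordable? Multiply budget, algal fraction and coding fraction, then divide by required counts. Before duplicates, 20% coding supports 20 embryos. Selection, at about 50%, supports 50, or more if the algal fraction rises.

3. What should she verify? Labs' findings conflict, so she should measure both fractions and rRNA in her least colonized embryo, keeping multimappers.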